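A volunteer sits alone in a dim room watching a nature video. This is supposed to be the neutral condition in an experiment on feelings of detachment, but it produces some detachment itself, making the real induction look feeble.

Fly larvae carrying an inactive nerve-silencing toxin are supposed to behave normally. Yet they can be less attracted to pheromone, possibly through indirect toxicity, which understates the deficit in silenced larvae. In both cases the reference has already moved towards the treatment.

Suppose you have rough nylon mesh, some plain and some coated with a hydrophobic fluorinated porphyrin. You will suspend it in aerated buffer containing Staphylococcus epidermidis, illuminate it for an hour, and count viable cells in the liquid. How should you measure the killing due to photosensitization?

The obvious reference is a material that could change the count unaided. Any such independent effect makes a treatment seem smaller.

| Part | Volunteers | Larvae | Mesh |
|---|---|---|---|
| Reference | Video | Inactive toxin | Plain nylon |
| Its own effect | Detachment | Weaker attraction | Possible cell capture |
| Understated | Induction | Deficit | Killing |

Larvae with no toxin supply a normal baseline, but a vessel with no mesh would miss any capture by the coating.

Remember that a hydrophobic fluorinated sensitizer can nearly eliminate E. coli loss on roughened acrylic, probably by reducing adhesion. Nylon and staphylococci may differ, so measure both meshes, lit and dark, in triplicate. Calculate L = log10(initial count / final count), then estimate killing as [L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)].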